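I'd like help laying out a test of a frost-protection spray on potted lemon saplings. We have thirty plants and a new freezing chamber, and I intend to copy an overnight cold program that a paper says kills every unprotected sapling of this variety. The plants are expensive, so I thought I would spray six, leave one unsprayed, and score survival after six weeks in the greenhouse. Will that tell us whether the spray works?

It won't, because that layout relies on the paper's death rate holding in your chamber. If half your saplings could survive unaided, plain water would appear to save about three of six, and the unsprayed plant would die half the time.

Untreated survivors of a reportedly uniform killer are known among African green monkeys given the Malaysia strain of Nipah virus. How often that happens with frost claims is uncertain, but a new chamber gives you no grounds for assuming zero. Proceed as follows.

1. Find how many unprotected saplings the paper tested under conditions close to yours. If all n died, survival could be as high as 1 − 0.05^(1/n), at one-sided 95% confidence. That is 95% for one plant and 63% for three.

2. Choose the smallest benefit worth detecting, and calculate power over a range of control survival rates. With 50% control survival and a perfect spray, a two-sided Fisher's exact test at 0.05 has about 11% power with six plants per group and about 80% with twelve. Partial protection takes more plants.

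3. Assign saplings at random to the spray or its carrier alone, and mix their positions in the same chamber run.

4. Define death beforehand, and score both groups by that rule at six weeks.

5. Examine the controls. Any survivor that received the full cold exposure shows that the program is not always lethal in your hands.

6. Report sprayed survival minus control survival, with a confidence interval and the exact test.

If the calculation shows that thirty plants can detect the benefit you want, split them evenly and run the test. Otherwise, get more saplings before freezing any.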